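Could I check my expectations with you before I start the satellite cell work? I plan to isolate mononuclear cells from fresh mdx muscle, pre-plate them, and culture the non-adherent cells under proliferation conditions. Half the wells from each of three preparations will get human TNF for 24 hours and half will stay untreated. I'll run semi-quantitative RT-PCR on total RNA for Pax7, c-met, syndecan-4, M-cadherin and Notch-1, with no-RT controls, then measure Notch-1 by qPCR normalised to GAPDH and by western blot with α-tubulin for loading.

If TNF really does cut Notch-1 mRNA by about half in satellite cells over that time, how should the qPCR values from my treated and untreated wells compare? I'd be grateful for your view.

Following the Notch-1 message from the muscle onwards, the first question is whose message you collect. Pre-plating leaves many fibroblasts and macrophages behind, but mdx muscle is inflamed, and some will carry over along with endothelial cells. If satellite cells and their progeny supply 80% of the Notch-1 message and the rest is unchanged, a true halving reads as 0.6 of control. Even at 50%, it reads as 0.75. Contaminants would have to dominate the signal or respond strongly themselves to hide or mimic the effect, which is unlikely in a reasonably enriched culture. Your marker RT-PCR shows that myogenic cells are present, and Pax7 staining of a spare well would give you their proportion.

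Next, any cells that detach during treatment leave with the medium, but they take their GAPDH with them as well as their Notch-1. Losses during extraction and differences in cDNA input largely cancel in the same way. GAPDH itself would have to halve to erase the effect, which is unlikely over 24 hours in proliferation medium.

So I would expect Notch-1 to cross threshold about one cycle later in your treated wells, with GAPDH essentially unchanged at equal input. With amplification efficiency near 100%, that is a ΔΔCt of about +1 and relative expression of about 0.5, comparing treated with untreated wells within each preparation. Modest contamination might soften this to roughly 0.7 cycles, or 0.6 of control. Your plan should show that drop as it stands.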